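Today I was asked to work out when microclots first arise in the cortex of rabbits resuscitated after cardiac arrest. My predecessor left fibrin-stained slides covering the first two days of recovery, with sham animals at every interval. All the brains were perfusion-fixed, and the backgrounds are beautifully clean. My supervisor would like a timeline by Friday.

Those clean backgrounds bother me. Whatever rinsed out the plasma could have taken drifting clots too, making onset look late without the shams warning me. Friday's timeline can describe only firmly lodged deposits.

For onset, I need unflushed brains without heparin. Lacking live imaging, I'll pilot immersion fixation at each interval, using promptly halved brains in cold 4% paraformaldehyde. I'll count discrete, fibrin-confirmed aggregates against unperfused shams with equal fixation delays. Washout is unproven here, but an early excess appearing only in unflushed tissue would support it.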